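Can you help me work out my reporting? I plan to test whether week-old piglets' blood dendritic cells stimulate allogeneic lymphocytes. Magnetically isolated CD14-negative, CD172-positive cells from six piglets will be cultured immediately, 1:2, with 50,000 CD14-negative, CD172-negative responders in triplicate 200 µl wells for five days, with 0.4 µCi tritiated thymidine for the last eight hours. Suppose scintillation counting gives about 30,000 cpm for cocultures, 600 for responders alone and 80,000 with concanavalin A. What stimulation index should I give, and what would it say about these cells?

Let's start with what goes into each well: 50,000 responders and about 25,000 stimulators. Thymidine labels any cell making DNA, and we haven't irradiated the stimulators, so could they supply the counts? They would need to contribute around 15,000 cpm just to halve our estimate. Blood dendritic cells are largely nondividing and tend to dwindle over five days without added growth factors, so that is unlikely. Lymphocytes carried over with them could respond in the reverse direction, but after reasonable enrichment they are a small minority. A stimulator-only well would document the background, although it would not measure that reverse response.

Next we have the antibodies, beads and medium. Binding CD172 could alter signaling, and plastic, serum proteins or trace endotoxin could encourage maturation or some nonspecific proliferation. The responders' 600 cpm shows that their handling and medium are not mitogenic by themselves. Dendritic cells could present serum proteins, but that response is ordinarily much smaller than an allogeneic one, and an autologous coculture would measure it. Some maturation during culture is a normal part of this assay. The modest eight-hour thymidine pulse comes too late to shape the response, and 80,000 cpm with concanavalin A shows that the responders can proliferate and that labeling and harvesting work.

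We can therefore report a stimulation index of 50, from 30,000 divided by 600, with a net incorporation of 29,400 cpm. Concanavalin A gives an index of about 133, so the coculture reaches roughly 37% of its net signal. We should calculate the index for each piglet and give the raw counts too, since a small denominator makes the ratio sensitive. The result says that the dendritic-cell-enriched fraction from week-old piglets' blood is already a strong stimulator of allogeneic lymphocytes at 1:2. Whether it matches adult cells would need an adult comparison.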